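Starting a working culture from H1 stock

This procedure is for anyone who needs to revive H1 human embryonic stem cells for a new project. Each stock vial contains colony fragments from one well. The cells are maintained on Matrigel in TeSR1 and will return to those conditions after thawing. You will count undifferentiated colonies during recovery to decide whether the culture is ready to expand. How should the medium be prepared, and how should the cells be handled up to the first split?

Use complete TeSR1, with its normal bFGF. Added bFGF does reduce colony recovery when human pluripotent cells grown on human adipose mesenchymal feeders without it are frozen as single cells and thawed back onto those feeders. This stock grows in a defined medium with no feeders, and it depends on the supplied bFGF to remain undifferentiated. The standard thaw therefore applies.

1. Coat the wells with Matrigel before collecting the vial. The cells need a matrix to attach to and should not wait while you prepare it.

2. Make up TeSR1 with all its supplements, following the supplier's instructions. Leaving out bFGF would encourage differentiation.

3. Warm the vial in a 37 °C bath until only a little ice remains. Rapid warming limits damage from ice crystals.

4. Transfer the contents to a tube and add medium dropwise. Gradual dilution reduces osmotic shock.

5. Spin gently and remove the supernatant to clear the cryoprotectant. Resuspend with a wide-bore pipette so that the fragments stay intact.

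6. Plate the fragments, spread them evenly and leave them undisturbed overnight. Even spacing helps keep colonies separate for counting.

7. Replace the complete medium daily, because nutrients run down and bFGF loses activity in the incubator.

8. Count compact, undifferentiated colonies before they touch, since merged colonies cannot be scored reliably. Remove differentiated patches so that they are not carried forward.

9. Check pluripotency markers and karyotype. A good colony count does not establish the quality of the cells.

10. Split when the colonies are large and their centers are dense. Repeated single-cell passaging is linked to selection of abnormal clones, so passage as clumps and continue in complete TeSR1.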